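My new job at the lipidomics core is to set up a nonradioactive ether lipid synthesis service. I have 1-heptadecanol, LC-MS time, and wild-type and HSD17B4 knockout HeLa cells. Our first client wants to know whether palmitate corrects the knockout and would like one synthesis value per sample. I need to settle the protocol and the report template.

The template needs two values. With palmitate, labeled ether PC drops sharply in wild-type HeLa while labeled ether PE only dips. In the knockout, PE labeling recovers almost completely and PC labeling doesn't budge. A total would smear those responses together, and PC alone would invite unsupported claims of inhibition and failed rescue.

I'll label for 24 hours with 40 µM heptadecanol, with or without 100 µM palmitate. PE(O-39:7) and PC(O-37:4) will each be normalized to a class-matched internal standard and protein, with the unlabeled vehicle value then subtracted. For each marker, I'll set the supplemented knockout against unsupplemented knockout and both wild-type conditions.

Can I promise that this will work? I can rely on it to reveal the PE rescue in these cells under these conditions. I can't promise that PE is the truer gauge of total synthesis, since the flat PC might represent a real remaining deficit. So the client gets two columns, and when only PE comes back, the summary line will read "rescue of ether PE."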